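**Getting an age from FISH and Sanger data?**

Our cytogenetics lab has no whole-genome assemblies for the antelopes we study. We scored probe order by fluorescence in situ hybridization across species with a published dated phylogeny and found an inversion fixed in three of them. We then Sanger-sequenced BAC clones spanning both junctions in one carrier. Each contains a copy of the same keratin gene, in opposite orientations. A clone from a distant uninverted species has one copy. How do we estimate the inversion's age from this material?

**Best answer**

Map your FISH results onto the dated phylogeny first. The inversion arose between the three carriers' common ancestor and their split from the nearest noncarriers. That bracket is your main estimate.

The junction sequences alone could mislead you by millions of years. Staggered breaks can create inverted copies during an inversion, but a break between older tandem genes also leaves one at each end, reversed. Your single-copy species may simply have diverged before the duplication. Breaks between duplicates are too common to rule out because one event seems simpler.

With the bracket in hand, continue as follows.

1. Align the junction clones with each other and with the uninverted sequence, including noncoding DNA. Shared intergenic stretches and truncated or decayed genes favor staggered breaks. Two whole genes from a tandem family such as the keratins suggest that duplication came first.
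2. Build a gene tree with both copies, neighboring keratins and outgroup genes to place the duplication. Sequence the locus in the closest uninverted antelope too, since adjacent copies there would be strong evidence of an older pair.
3. Calculate T = K/(2r), where K is corrected divergence per site and r is a per-lineage neutral rate suitable for antelopes. Use synonymous sites for intact genes and noncoding sites for duplicated segments. Leave out flanking transposons, which have their own histories.
4. Compare T and its uncertainty with the bracket. If they agree and the structure indicates staggered breaks, use T for the inversion. If T is clearly older, report the bracket for the inversion and T for the duplication.
5. If you cannot establish a bracket or interpret the structure, say that the inversion is no older than roughly T and that the duplication may predate it.

Gene conversion can keep old copies alike, and it invalidates that bound if it continued after inversion. Ancestral polymorphism can make the inversion older than its bracket. Evidence on how often copy dates mislead is thin, so check your own locus as above instead of applying a correction factor.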